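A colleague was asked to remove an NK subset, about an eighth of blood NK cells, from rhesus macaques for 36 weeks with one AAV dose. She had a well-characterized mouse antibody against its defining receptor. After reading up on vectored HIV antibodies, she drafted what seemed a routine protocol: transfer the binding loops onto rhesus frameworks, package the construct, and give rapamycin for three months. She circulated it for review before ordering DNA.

Most people would start with the same precautions, since anti-drug antibodies often eliminate vectored HIV antibodies within weeks. Those antibodies are unusually mutated, however, and can greatly exaggerate the risk for an ordinary mouse clone. Meanwhile, grafting may weaken binding, and rapamycin alters the NK cells she wants to study.

I recommend dropping both from the pilot. She should join the original mouse variable domains to rhesus constant regions, using tagged IgG1 with half-life-extending LS substitutions, and place three miR-142 target sites in the 3′ untranslated region. After confirming binding to each animal's allotypes, she should give AAV9-seronegative animals 3 × 10^12 genome copies/kg of AAV9 across six intramuscular sites.

This design can hold depletion for the period she needs. Support is narrow, coming from one antibody in SIV-infected animals, so she should follow serum antibody, anti-drug antibodies and target counts in uninfected ones. A modest anti-drug response in the second month is expected. Her precautions become worth considering if it keeps growing as antibody disappears and targets recover.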